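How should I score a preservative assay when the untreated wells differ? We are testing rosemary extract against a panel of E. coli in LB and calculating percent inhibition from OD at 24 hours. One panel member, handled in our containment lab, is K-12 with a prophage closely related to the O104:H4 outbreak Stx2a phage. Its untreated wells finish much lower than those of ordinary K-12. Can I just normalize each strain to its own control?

Look at how that control reached its endpoint before dividing by it. Such lysogens can track the parent throughout exponential growth, then lose turbidity soon after stationary phase starts, leaving roughly 10-30% of the parent's final OD. The apparent cause is prophage induction, which needs no additive. Your denominator may therefore represent what remains after lysis, and an extract that merely delays growth could appear to improve it.

Collect complete 24-hour curves for treated and untreated wells. Score exponential doubling time and peak OD, and list final OD and 1 − final/peak separately.

Next, test the exponential starter and final whole culture from every medium and treatment by qPCR. Subtract the chromosomal reference Ct from the phage Ct to get ΔCt. Relative phage copies have increased by 2^[ΔCt(starter) − ΔCt(final)]. A big increase accompanying the drop favors induction over poor metabolism, and viable counts can confirm cell death.

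Support for this pattern is narrow, so verify it under your aeration conditions. Check other panel members individually too. Lysogens of 933W, another Stx2a phage, can release no detectable phage without induction.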